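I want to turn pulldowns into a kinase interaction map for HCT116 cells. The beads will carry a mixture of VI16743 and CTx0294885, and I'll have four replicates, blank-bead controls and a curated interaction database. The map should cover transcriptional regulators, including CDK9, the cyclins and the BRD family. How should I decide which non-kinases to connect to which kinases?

Each connection will assert that one protein brought another down. With a bait that captures many things, two known interactors can arrive independently, and a database will still join them. You could thus draw CDK9-BRD4 as an observed complex when both were simply bound to your ligands.

Both ligands belong to a chemically diverse set that enriches BRD2, BRD3 and BRD4, CTx0294885 more weakly. Their bromodomains are probably responsible, even where no acetyl-lysine mimic is apparent. Enter all three as putative direct binders, unconnected for now, however much CDK9 you recover.

Build connections from competition instead. Titrate a selective CDK9 inhibitor, and connect proteins whose curves follow the kinase. Separately titrate a BET bromodomain inhibitor. Any BRD protein that it displaces, and that stays when CDK9 goes, belongs on the map as a supported ligand target.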